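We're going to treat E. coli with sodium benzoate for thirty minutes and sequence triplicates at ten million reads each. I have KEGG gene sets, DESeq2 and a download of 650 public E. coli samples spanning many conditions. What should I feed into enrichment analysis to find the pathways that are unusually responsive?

Your genes don't start on equal terms, because some vary widely under any treatment. Groups that collect such an incidental advantage win comparisons undeservedly. In vision experiments, a sorting rule that puts barely visible items together looks easier, probably because seeing nothing becomes a clue. Likewise, plain fold changes would promote your changeable stress pathways and bury constrained metabolic ones.

Use fold changes with that transcriptional plasticity regressed out. Estimate it from your download as each gene's standard deviation of log expression, detrended against the mean. For significant genes, up and down separately, fit log10|log2 fold change| against log10 plasticity by LOESS. Rank on sign × (10^e + 10^m), where e is the residual and m the mean fitted value, and report the unadjusted enrichment beside it.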